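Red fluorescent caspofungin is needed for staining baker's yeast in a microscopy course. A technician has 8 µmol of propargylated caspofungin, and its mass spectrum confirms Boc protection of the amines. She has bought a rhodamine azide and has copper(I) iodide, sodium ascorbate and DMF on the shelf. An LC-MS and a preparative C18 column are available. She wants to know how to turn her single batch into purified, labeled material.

**1. Which choice matters most?**

She should put a copper ligand, such as 2,2′-bipyridine, into her very first reaction. Blocking the amines looks as though it should stop caspofungin from binding metal, yet many hydroxyl and amide groups remain close together. These probably capture copper, and at catalytic loadings there is enough peptide to capture all of it. The protected compound can therefore give no product under ligand-free conditions. Bipyridine may keep the copper available, and may also stabilize copper(I) or speed up catalysis.

**2. What is the full procedure?**

The amounts below cover the whole batch and should be scaled down for a pilot.

Dissolve the 8 µmol of alkyne and 16 µmol of azide in about 1 mL of DMF under argon. Premix 1.6 µmol of copper iodide with 1.6 µmol of bipyridine, and add this along with 3.2 µmol of sodium ascorbate. These three loadings are estimates and may need adjusting.

Stir for two hours at room temperature and take an LC-MS sample. Heat to 60°C if much alkyne remains. Calculate the product's neutral mass, M, by adding the masses of alkyne and azide, then look for ions near M + 1 and (M + 2)/2. The new peptide peak should show rhodamine absorbance, and the alkyne peak should shrink.

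Once product is confirmed, isolate it on C18 with 10–90% acetonitrile in water containing 0.1% TFA. Treat it with one part concentrated hydrochloric acid to three parts isopropanol for two hours at room temperature to remove Boc, and repeat the chromatography.

**3. How can she check this advice or investigate a stall?**

The evidence is narrow and mixed, and sequestration has been inferred rather than measured. She can react her azide with a simple alkyne in two vials, adding protected caspofungin to one. If only that vial is inhibited, trapping is likely, and she should try more copper-ligand complex, THPTA or TBTA on a small scale. If neither works, she should examine her reagents and air exclusion.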